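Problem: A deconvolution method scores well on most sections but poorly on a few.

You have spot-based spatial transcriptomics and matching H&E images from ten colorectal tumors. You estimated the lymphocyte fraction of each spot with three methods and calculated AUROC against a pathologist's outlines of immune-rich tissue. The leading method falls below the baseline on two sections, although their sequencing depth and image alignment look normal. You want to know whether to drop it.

Possible cause: The outlines may omit an entire dense infiltrate. Counting everything outside them as negative then punishes the method that finds it.

Check: Audit the labels on all sections, including any without outlines.

1. For each method and section, collect unmarked spots whose estimates exceed the upper quartile plus 1.5 times the interquartile range. Pool these candidates across methods.
2. Add as many random other spots, plus some outlined ones.
3. Have a second pathologist grade shuffled, spot-sized crops for infiltration (1 for low, 2 for middle, 3 for high), without seeing groups or predictions. Decide beforehand which grades count as positive.
4. Test whether candidates outgrade random spots with a one-sided rank-sum test.

Interpretation: Candidates that exceed random spots and resemble outlined ones point to omissions. Candidates that resemble random spots suggest real false positives.

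Remedy: Score with the original labels, with reviewed spots corrected, and with disputed spots excluded. If the ranking changes, report it as unresolved. If no reviewer is available, flag the sections and report the exclusion analysis. Never relabel from predictions alone.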